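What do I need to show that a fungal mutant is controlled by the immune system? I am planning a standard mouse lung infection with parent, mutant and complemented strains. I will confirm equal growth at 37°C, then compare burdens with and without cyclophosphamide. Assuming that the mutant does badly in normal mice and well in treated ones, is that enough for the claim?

A quick claim of immune control could credit the host's defenses for a mutant that simply cannot stand the host's warmth. Healthy mice climb from roughly 36.5°C by day toward 38°C each night, and some glycosylation mutants that are normal at 37°C barely grow on agar at 38°C. Cyclophosphamide lowers body temperature by around 1°C, so it can ease both pressures together.

The known example is *Histoplasma capsulatum pmt2* early in C57BL/6 lung infection. Cyclophosphamide at 150 mg/kg intraperitoneally fully restores its burden, whereas removing most alveolar macrophages or circulating neutrophils does not rescue it. Cooling is the likely cause, though the drug could also be removing defenses that cover for each other. With another fungus, host or dose, check as follows.

1. Above all, extend the growth test to 36, 37 and 38°C before infecting. Use all three strains, and confirm the medium's temperature with a calibrated probe, aiming for ±0.2°C. Include dilution spots, because broth curves can show a weaker defect.
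2. Calculate mutant growth rate divided by parent growth rate at each temperature, in at least three independent runs. Both strains may slow, so the warning sign is a dropping ratio that complementation fixes.
3. Take day and night core temperatures in drug and vehicle groups, starting before infection and continuing throughout.
4. Calculate each group's mean log10 parent burden minus mean log10 mutant burden. A reduction with drug is rescue, from whatever cause.
5. To find that cause for a heat-sensitive mutant, try warming treated animals to control temperatures. Abolished rescue supports cooling, and persistent rescue supports immunosuppression or another drug effect. Test individual cell types with confirmed depletions that leave temperature alone.

Make the immune claim when relative growth and viability stay constant over the temperatures your mice reach. Describe a mutant that selectively fails at 38°C as probably restricted by body heat.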